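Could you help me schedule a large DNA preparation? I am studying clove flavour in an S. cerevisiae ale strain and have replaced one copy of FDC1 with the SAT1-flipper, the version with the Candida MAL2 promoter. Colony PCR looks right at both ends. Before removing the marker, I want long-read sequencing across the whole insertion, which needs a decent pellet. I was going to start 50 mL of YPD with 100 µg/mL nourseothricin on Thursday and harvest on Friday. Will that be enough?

It may well not be, so grow your pellet on plates. With that cassette integrated, S. cerevisiae does poorly in nourseothricin broth, yet it can be propagated on selective agar. Please do not just leave the drug out of the flask. The promoter is leaky even in glucose, and you could sequence many cells that have already excised the marker.

Start about five days before extraction. Streak your clone beside the original ale yeast on YPD containing 10 or 75 µg/mL nourseothricin, and keep a concentration at which only the clone grows well. Your usual 100 µg/mL may not suit this marker. Give the streaks two or three days at 28–30 °C, then make several patches, each roughly 2 cm square, on the same medium. A day or two later, scrape them into water and spin down the cells. Make extra patches if your kit needs a larger pellet.

Before sequencing, check for the short excision band with primers outside the cassette. The evidence for poor liquid growth is descriptive and comes from W303, so a small selective tube alongside will show how your strain behaves.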